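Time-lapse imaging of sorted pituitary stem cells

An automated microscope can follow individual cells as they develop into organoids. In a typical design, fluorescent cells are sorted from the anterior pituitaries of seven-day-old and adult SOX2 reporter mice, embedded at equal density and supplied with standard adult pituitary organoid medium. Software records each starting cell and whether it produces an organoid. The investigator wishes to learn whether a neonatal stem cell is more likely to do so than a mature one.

Sorting equalizes stem cell input, and tracking improves counting, but the outcome still depends on what the cells are fed. The heavily supplemented adult formulation restrains neonatal outgrowth. Even flawless tracking can therefore show little difference between populations of very different capacity.

Divide each sort between two sets of wells. Give one the standard medium. Give the other supplemented serum-free DMEM/F12 with only four factors at their customary doses: RSPO1, EGF, the p38 inhibitor SB202190 and cholera toxin. Use at least three independent sorts per age, with identical feeding, imaging and scoring.

Calculate organoids formed ÷ cells tracked for all four conditions, taking the age contrast in four-factor medium as the primary result. Fit age, medium and their interaction, with sort as a random effect.

Removing the extra factors should substantially increase neonatal formation and leave adult formation about the same. Inspect both responses, because a loss of adult organoids would exaggerate the contrast. The evidence for this formulation is narrow, and sparse sorted cells may behave differently, so confirm the pattern before committing to long imaging runs.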